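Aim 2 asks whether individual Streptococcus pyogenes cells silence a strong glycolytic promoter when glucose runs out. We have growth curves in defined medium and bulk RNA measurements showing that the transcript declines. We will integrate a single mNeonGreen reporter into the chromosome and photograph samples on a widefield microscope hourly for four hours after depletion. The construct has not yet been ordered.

The reporter will carry the species' own ssrA degradation tag with the LDD ending. The customary ASV ending would leave these cells almost invisible. LDD, despite its reputation as a stable control, preserves visibility while losing about half its signal within three hours without translation. We will therefore score shutdown as gradual dimming. Because supporting evidence is narrow, we will first confirm that growing cells clearly exceed a promoterless control, then measure decay after blocking translation during growth and at depletion. Bright cells will be judged against that blocked sample.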